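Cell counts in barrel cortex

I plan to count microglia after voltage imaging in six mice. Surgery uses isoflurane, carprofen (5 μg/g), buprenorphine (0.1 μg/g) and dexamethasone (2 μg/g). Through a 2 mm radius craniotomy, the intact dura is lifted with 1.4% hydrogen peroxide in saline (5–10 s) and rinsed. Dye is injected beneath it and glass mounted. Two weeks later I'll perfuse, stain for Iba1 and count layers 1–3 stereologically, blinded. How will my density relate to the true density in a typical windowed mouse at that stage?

The main question is whether peroxide injures enough cortex to leave extra microglia two weeks later. A 1.4% solution is about 0.4 M, so an assumed 10 µL drop holds roughly 4 µmol, which would be damaging with sustained contact. In 5–10 seconds, unopposed diffusion would carry it roughly 100 µm, compared with a few tens of micrometres of meninges and a counting depth of roughly 400 µm. However, catalase in tissue and blood consumes peroxide very rapidly and is difficult to saturate. The resulting oxygen lifts the dura, interrupting the diffusion path, and rinsing removes the reservoir. Exposure should therefore fall mostly on the meninges, with a brief tail into upper layer 1.

For scale, a persistent 50% excess in the top 40 µm would raise the pooled density by only about 5%. Raising it by 20% would require that band to triple its population, or injury to extend much deeper. Neither is likely after such a short exposure. The anti-inflammatory drugs wear off within a day or two, but a mild microglial response also peaks within days and has largely subsided by day 14.

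The dye injection could add a focal scar if the pipette touches cortex. Even a reactive patch of 100 µm radius covers only about 0.03 mm² of a 12.6 mm² window, so it contributes little unless sampling is concentrated there. The larger disturbances, bone removal and mounted glass, are shared with ordinary windowed mice.

The measured density should therefore approximately match the true density in a typical windowed mouse at two weeks, with any added effect probably smaller than the variation between animals. Both may be somewhat above the density in unoperated cortex.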